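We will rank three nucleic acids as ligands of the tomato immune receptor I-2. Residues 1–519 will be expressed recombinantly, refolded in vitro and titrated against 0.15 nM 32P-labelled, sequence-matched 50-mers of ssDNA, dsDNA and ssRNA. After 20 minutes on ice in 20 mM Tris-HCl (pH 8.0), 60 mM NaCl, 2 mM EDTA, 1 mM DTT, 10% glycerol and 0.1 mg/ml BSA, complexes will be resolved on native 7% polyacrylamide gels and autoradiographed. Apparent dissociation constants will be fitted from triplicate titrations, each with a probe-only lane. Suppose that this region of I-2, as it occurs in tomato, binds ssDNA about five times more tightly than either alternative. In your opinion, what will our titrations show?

Your titrations should rank ssDNA first, with an apparent dissociation constant roughly fivefold lower than those for dsDNA and ssRNA, which should be similar to each other. Free ssDNA will move into the shifted band at lower protein concentrations, while the probe-only lanes remain unshifted.

Because the protein is refolded, some of it may be inactive. However, the same preparation meets all three probes, so an inactive fraction inflates every constant by the same factor. If only half were active, all three values would double and the fivefold ratio would survive. To change the order, misfolded material would need to bind nucleic acid with a different preference, and strongly enough to outweigh the folded protein. Nothing described points to that.

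The design also suits the comparison. Matching length and sequence leaves the type of nucleic acid as the main variable, and 0.15 nM probe should be well below the dissociation constants, so the midpoints will reflect affinity. A fivefold separation, about 0.7 log units along the concentration axis, is readily resolved in triplicate.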